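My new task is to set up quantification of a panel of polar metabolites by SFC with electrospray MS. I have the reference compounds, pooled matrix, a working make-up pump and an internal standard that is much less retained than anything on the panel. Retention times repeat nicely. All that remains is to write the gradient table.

I am tempted to start low to retain the standard, but CO2-rich eluent can make the spray pulse despite make-up flow and steady retention. Erratic standard areas would then contaminate every ratio. Instead I will find the modifier level my first analyte needs, allowing for gradient delay, and begin a few points below, say 10% for 14%. Evidence for this is thin, so I will compare area and ratio scatter over about six injections at each start, and check resolution. If the standard hits the solvent front, I will choose a later one.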